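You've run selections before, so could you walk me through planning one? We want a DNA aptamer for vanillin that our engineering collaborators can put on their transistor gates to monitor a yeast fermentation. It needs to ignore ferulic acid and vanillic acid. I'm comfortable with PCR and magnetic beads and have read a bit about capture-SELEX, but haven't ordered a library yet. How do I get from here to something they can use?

Capture-SELEX is a good choice, since vanillin needs no tethering and selecting for strand release favours, without guaranteeing, the shape change that transistors detect. Check published vanillin aptamers first, as testing one could save months.

1. Agree the concentration range, pH, salt, ethanol and temperature with your collaborators, and select under those conditions. Yeast broth is acidic, so consider sampling into buffer.

2. Order a library with 30 to 40 random bases and a docking region, a complementary biotinylated capture strand, primers and streptavidin beads.

3. Anneal about 1 nmol of library to excess capture strand, load, wash thoroughly and elute with 100 µM to 1 mM fresh vanillin. Amplify with minimal cycles and regenerate single strands.

4. From about round three, wash with ferulic and vanillic acids first, building to fermentation levels. Include vanillyl alcohol, which yeast makes from vanillin.

5. Expect 10 to 15 rounds. Compare vanillin and buffer-only elutions by qPCR, lowering vanillin as they separate. Save every pool so you can backtrack.

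6. Sequence several rounds, screen 10 to 20 candidates by strand displacement and confirm by calorimetry.

7. Truncate, retest in spent medium and hand over several with the right linker, plus a scrambled control.

8. Have them titrated on transistors in your working medium, at and around the operating temperature. With a neutral target, temperature can erase or reverse some aptamers' signals by altering the unbound fold, even though they still bind. Keep two or three that respond reliably, in either direction, and calibrate at that temperature.

Aim for a Kd near your working concentration, because a very tight binder will sit saturated.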